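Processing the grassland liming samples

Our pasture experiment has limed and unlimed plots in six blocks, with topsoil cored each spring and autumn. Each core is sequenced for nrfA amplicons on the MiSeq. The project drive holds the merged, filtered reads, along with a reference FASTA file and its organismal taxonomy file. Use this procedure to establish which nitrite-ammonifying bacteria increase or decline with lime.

1. Determine each reference copy's clade from a protein tree, because nrfA ancestry often disagrees with organism names.
2. Add that clade to every rank, from `CladeX_Bacteria` through `CladeX_Genus`. Otherwise, bootstrap votes divide among unrelated taxa and many OTUs get no name below Bacteria.
3. Build OTUs with OptiClust at 97%, since greedy clustering can coarsen names and mask responses to lime.
4. Run classify.seqs with the relabeled taxonomy, recording the clade and deepest supported taxon.
5. Verify responding OTUs on the tree, because gaining a name does not guarantee that it is right.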